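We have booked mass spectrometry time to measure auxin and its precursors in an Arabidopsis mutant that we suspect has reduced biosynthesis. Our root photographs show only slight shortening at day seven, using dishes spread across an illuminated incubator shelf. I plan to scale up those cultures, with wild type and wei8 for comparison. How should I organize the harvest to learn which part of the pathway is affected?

Settle the growth conditions before collecting tissue. Flat, lit cultures can mask weak auxin defects, so you could spend your booking on roots that barely express the problem.

Set up a pilot with all three genotypes sharing each plate. After stratification and a germination light pulse, rack the plates vertically at about 22°C. Allow three days in the dark, then four under uninterrupted light. Photograph the roots and inspect some propidium iodide-stained tips. You want orderly, downward growth in wild type alongside misdirected roots and deteriorating meristems in wei8.

This response has not been widely verified. If the contrast is poor, compare flat and upright plates under different schedules and choose the best separation.

Grow independent harvest batches under exactly those conditions. Collect unstained roots at the same age, weigh and freeze them promptly, and record orientation and lighting for every sample. Stronger visible defects do not guarantee larger metabolite differences, so analyze wei8 as your reference. Treat any precursor accumulation as a lead to test by rescue.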